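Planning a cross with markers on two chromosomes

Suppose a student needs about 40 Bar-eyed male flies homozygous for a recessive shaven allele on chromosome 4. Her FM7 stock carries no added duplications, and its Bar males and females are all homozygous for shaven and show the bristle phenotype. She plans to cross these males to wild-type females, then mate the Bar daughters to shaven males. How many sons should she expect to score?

Crosses of this kind go wrong when the X balancer is really an X;4 translocation, as occurs in FM7-A, Tb¹. There the tip of the X is carried by an unmarked fourth chromosome. A balancer male with two marked fourths lacks essential tip genes and dies, unless a duplication supplies them.

The student's starting stock settles the matter. Its balancer males already live with two shaven fourths and no added duplication, which is exactly the class that the translocation eliminates. Her balancer carries its own essential tip genes, so she needs neither a diagnostic cross nor a replacement.

The ordinary calculation applies. Each Bar daughter has one balancer, one normal X, one shaven fourth and one wild-type fourth. Half her sons inherit the balancer, and half of those also inherit shaven. The father always contributes shaven, so the desired fraction of sons is 1/2 × 1/2 = 1/4. She should plan on scoring about 160 sons, add her normal allowance for the weakness of marked flies, and set up the cross as designed.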